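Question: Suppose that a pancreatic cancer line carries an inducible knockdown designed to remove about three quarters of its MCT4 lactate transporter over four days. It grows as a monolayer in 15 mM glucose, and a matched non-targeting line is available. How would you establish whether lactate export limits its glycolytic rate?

Model answer: The manipulation removes only some of the routes out of a continuously filling space. Concentration inside then climbs, making each surviving route carry more. Cytoplasmic lactate may thus restore output and make an effective knockdown look useless. This varies between lines and laboratories, so it must be tested. Conversely, slight intracellular acidification slows glycolysis and could pass for export limitation.

Measure permeability on day four, since another isoform may have replaced MCT4. Equilibrate cSNARF1-loaded cells with 30 mM lactate for five minutes, then remove it rapidly. Multiply the initial rate of pH rise by intrinsic buffering capacity and divide by internal [H⁺] × [lactate].

Follow output for about 16 hours in strongly buffered, density-matched cultures, tracking intracellular pH, and plot relative sustained flux against relative permeability. Unchanged flux at lower permeability shows compensation, whereas a proportional fall at constant pH supports export limitation. If pH drops, first compare the loss with a flux–pH curve from control cells.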